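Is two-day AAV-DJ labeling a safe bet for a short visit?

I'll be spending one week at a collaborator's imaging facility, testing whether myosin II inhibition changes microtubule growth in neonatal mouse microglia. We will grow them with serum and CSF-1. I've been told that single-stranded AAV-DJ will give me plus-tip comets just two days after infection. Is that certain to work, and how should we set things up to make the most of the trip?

No, it isn't certain, because results differ between labs. It is still the right starting point. In the kind of culture you describe, single-stranded AAV-DJ gives enough reporter to follow growing microtubules at two days, whereas a 5-7 day wait with a microglia-evolved capsid would consume your visit.

Ask your hosts to start cultures from triturated P2-P3 brains 10-14 days before you arrive, using DMEM plus 10% FBS. Harvest the microglia with a 60-minute shake at 300 rpm. Put them on glass coated with collagen IV, supplement the same medium with 10 ng/mL CSF-1, and use them within four days.

Add the vector, with plus-tip eGFP under the CBh promoter, at an MOI of 5 × 10^4. Two days later, take spinning-disk movies of 300 frames at one frame per second. Expression is low and fairly even, going by bench experience rather than counts. That suits you, since low levels give distinct comets, and unlabeled neighbors do not hinder tracking.

Build the check into that same run. Set up untreated wells, wells with virus only, and wells with 5 µg/mL LPS as a positive control for activation. At 48 hours, assess the percentage of fluorescent cells, comet trackability, survival, and Nos2, Ptgs2 and Il1b. Microglia can sense vectors, but this one alone produces no detectable increase in inflammatory markers, based on limited testing that could overlook transient responses.

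Expect trackable comets in cells that otherwise resemble the untreated ones. If the comets are unusable or the cells are sick or activated, the first thing to try is a different dose or lot. Move to mRNA or a specialized capsid only if the trouble continues.

For your week, harvest and infect on Monday, controls included, and image on Wednesday. Hold back an unshaken flask and a Friday microscope slot for one adjusted attempt.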